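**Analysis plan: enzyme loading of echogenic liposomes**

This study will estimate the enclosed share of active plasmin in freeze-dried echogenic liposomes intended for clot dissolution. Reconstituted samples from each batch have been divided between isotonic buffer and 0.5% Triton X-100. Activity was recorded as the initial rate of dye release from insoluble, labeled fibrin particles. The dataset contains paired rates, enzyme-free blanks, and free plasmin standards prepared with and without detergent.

**Rationale.** An intact-versus-lysed comparison understates loading when substrate reaches enclosed enzyme, as small peptides can in freeze-dried echogenic liposomes carrying tPA. Enclosure must then be measured as activity protected from a protein inhibitor. Here the substrate is insoluble fibrin, which cannot enter a vesicle. Intact samples therefore report only accessible plasmin, and the standard comparison will be used.

**Calculation.** Rates will be blank-corrected and converted to active plasmin using the standards with matching detergent content. This matching matters most, because an effect of Triton on the enzyme or fibrin would otherwise distort the difference. Only readings in the proportional range will be retained. With I denoting intact activity and L denoting lysed activity, the enclosed percentage will be **100 × (L − I)/L**. We will report each batch, together with the mean and standard deviation.

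**Checks and limits.** Reports on the tightness of these membranes are mixed, so we will inspect intact time courses for acceleration that could signal leakage. The estimate will describe active enzyme shielded from fibrin, without establishing its exact location.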